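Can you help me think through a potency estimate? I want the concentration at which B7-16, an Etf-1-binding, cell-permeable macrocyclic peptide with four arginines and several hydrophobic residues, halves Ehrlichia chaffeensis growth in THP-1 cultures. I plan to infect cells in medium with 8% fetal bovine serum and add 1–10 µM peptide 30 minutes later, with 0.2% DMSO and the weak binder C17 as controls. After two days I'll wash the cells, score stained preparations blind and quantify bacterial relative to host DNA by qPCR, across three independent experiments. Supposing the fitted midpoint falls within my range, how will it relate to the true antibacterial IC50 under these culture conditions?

The first thing I would consider is how much peptide actually reaches the bacteria's target. A hydrophobic, arginine-rich macrocycle can bind serum proteins, and only part of what enters cells escapes from endosomes, so the free concentration at Etf-1 may be well below what you add. That would matter if you wanted a binding constant or potency in another medium. For an IC50 in these cultures, however, serum binding, uptake and any degradation over two days are part of the quantity you are measuring.

Next, qPCR counts DNA from dead or nongrowing bacteria, so leftover inoculum could put a floor under the curve. To shift the midpoint substantially, it would need to be a sizeable fraction of the untreated signal. Two days allows several bacterial doublings, giving roughly tenfold expansion or more in a healthy infection, and washing removes much of the extracellular material. Even an uncorrected floor of 10% would move the midpoint by only about 25% for a curve of ordinary slope. Your stained preparations provide a separate check.

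Finally, cationic, hydrophobic peptides can injure host cells, which could lower bacterial numbers indirectly. That would require appreciable damage near the midpoint, and nothing here suggests it. Normalizing to host DNA handles modest differences in cell number, while overt toxicity should show in the stained cells and host DNA yield. C17 also helps reveal nonspecific effects, to the extent that it shares the charge and uptake of B7-16.

I would expect your fitted midpoint to be a fair estimate of the true antibacterial IC50 under these conditions, within ordinary assay error of roughly twofold and without a large systematic bias. Since your range spans only tenfold, anchor the top of the curve to the DMSO control. Report the value as the added concentration that halves bacterial load at 48 hours in 8% serum, with dosing 30 minutes after infection.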